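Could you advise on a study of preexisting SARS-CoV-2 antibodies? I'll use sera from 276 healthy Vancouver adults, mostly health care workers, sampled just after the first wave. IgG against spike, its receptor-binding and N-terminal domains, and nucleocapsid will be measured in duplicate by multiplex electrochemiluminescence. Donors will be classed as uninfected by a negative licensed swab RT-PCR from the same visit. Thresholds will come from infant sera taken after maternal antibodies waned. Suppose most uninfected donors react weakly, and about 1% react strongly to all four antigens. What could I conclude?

You could conclude that weak reactivity is common and probably largely predates the pandemic, but you could not call the strong responses preexisting. Those donors, about three people, most likely had undiagnosed SARS-CoV-2 infections.

A swab detects virus for a few weeks, whereas IgG lasts for months. Someone infected earlier in the wave would therefore be PCR-negative at your visit and classed as uninfected. It takes only about 1% missed infections to explain your strong group, which is quite plausible among health care workers. Strong binding to all four antigens also fits infection, because the receptor-binding and N-terminal domains are poorly conserved in seasonal coronaviruses.

Missed infections cannot reasonably explain the weak majority, since Vancouver's small first wave would have had to infect most of your cohort. Cross-reactivity from seasonal coronaviruses is the likelier source, though exceeding an infant threshold does not itself establish that.

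Analyse the strong responders separately as probable past infections. Pre-2020 adult sera would test whether the weak reactivity was already present, and competition with soluble seasonal coronavirus antigens would test its origin.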